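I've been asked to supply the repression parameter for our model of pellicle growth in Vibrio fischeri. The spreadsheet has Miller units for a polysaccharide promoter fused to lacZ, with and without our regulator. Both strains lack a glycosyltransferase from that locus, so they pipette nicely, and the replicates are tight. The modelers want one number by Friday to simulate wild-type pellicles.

Most people would divide mutant by parent and send that ratio. But the shared deletion needn't cancel: it can create a regulator effect that nearly vanishes in matrix-producing cells. I'll assay wild type, regulator mutant, glycosyltransferase mutant and double mutant together under pellicle conditions, homogenizing whole cultures and normalizing all to protein if clumps persist. Then I'll compare fold changes and absolute differences between backgrounds. Evidence for this interaction is thin, so that comparison is my check. The model describes normal pellicles, so its parameter must come from the matrix-intact pair.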